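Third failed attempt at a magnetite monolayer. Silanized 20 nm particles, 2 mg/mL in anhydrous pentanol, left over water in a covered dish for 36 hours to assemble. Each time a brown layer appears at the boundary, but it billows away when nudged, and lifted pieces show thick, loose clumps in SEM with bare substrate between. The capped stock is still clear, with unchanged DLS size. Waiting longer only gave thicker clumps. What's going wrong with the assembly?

Most likely, water is entering the pentanol and flocculating the particles before they can assemble. Pentanol takes up roughly 10 wt% water, so the solvent in the dish changes while your capped stock stays dry and stable. The flocs then settle onto the boundary, giving a loose layer that thickens with time.

To check, shake some pentanol with water and let it separate. Dilute a little stock into the clear upper phase, and equally into dry pentanol, in vials of the same material as your dish, then compare appearance and DLS over 36 hours. Growth only in the wet sample confirms it. In that case, presaturating the liquids could make things worse by exposing the particles to water from the start, and you need a different solvent or coating.

Two other problems probably contribute, and become the main suspects if both samples stay stable:

- You probably have far too many particles. A monolayer needs about 6 µg/cm², so 1 mL of stock covers over 300 cm². A 5 cm dish needs only about 60 µL.
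- The interface holds particles weakly. Its tension is only 4 to 5 mN/m, so particles that prefer pentanol gain little by adsorbing. An air/water or alkane/water interface generally holds them much better. If your particles are negatively charged, they may also be repelled before they attach, since oil/water interfaces are usually negative too.

For the next attempt, I'd spread the particles directly on clean water. Transfer them into chloroform, or hexane if they disperse in it, at about 0.5 mg/mL, collecting them by magnet or centrifuge without letting them dry. In a hood, apply about 200 µL dropwise to a 5 cm dish and allow 15 minutes for evaporation. If you have a trough, spread about half a monolayer and compress until the pressure rises steeply. Lift the film by touching a hydrophobic substrate or carbon-coated grid flat onto it. Keep magnets and stirrer plates away during assembly, since they encourage chaining, and expect only a faint tint from a true monolayer.

If the particles won't disperse in either solvent, dilute the monolayer dose of stock about fivefold with ethanol and immediately feed it, a few microliters at a time, onto a hexane/water interface. Let the hexane evaporate before lifting.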